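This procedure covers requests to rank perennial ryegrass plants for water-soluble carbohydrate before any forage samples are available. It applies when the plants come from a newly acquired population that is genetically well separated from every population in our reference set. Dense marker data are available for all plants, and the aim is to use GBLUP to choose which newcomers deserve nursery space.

1. **Start with the intercept as the only fixed effect.** This is the main decision. In strongly structured, densely genotyped switchgrass, a population factor typically costs about 0.05 in accuracy within a population absent from training. Fixed principal components usually cost little, but occasionally up to 0.4. The effect is not established in ryegrass, which cannot be presumed safe. Results also differ among labs, so steps 4 to 7 are required.

2. **Remove design effects while keeping genetic differences among populations.** Adjust for site and year where the same populations were grown across them. Do not centre each population, because that behaves much like a population factor.

3. **Build one genomic relationship matrix for reference plants and newcomers.** Predictions reach the new plants through these relationships.

4. **Withhold each reference population in turn.** This imitates the arrival of unfamiliar material. Random folds hide the loss, because the models nearly tie once a population is represented in training.

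5. **Predict the same withheld plants with three models.** Use the intercept alone, a population factor, and four components calculated with the withheld plants included. Using identical plants makes the comparison fair.

6. **Correlate predictions with carbohydrate values inside each population.** Score inside families if selection will happen there, since an advantage in ordering ancestry subgroups would do little for choosing among siblings. Obtain paired intervals by using the same bootstrap samples for all models.

7. **Record the mean difference and the worst loss.** An average can bury one severe failure. These figures show whether harm occurs, without explaining it. Broad intervals, or correlations near zero throughout, settle nothing.

8. **Refit on the full reference set and rank.** Tell the requester that accuracy in new material can be low or nil under any model. Ties do not rule out a large loss in the next population, so allocate nursery space on intercept-only predicted genetic values unless structure terms won consistently.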